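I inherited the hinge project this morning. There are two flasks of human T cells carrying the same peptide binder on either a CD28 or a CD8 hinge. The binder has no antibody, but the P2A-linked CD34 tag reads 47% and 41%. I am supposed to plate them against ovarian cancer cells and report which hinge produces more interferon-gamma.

My instinct is to match those percentages, but they only count marker. Either flask could have almost no receptor, and I would blame its hinge. How often that happens is unknown, so I should look.

First I'll run a reducing western for the CD3ζ tail, alongside untransduced cells. I want an extra band above native 16 kDa CD3ζ, comparable between flasks after dividing by loading control and CD34-positive fraction. Then I can match percentages. If one band is barely there, I'll call it an expression failure, sequence the plasmid and retry without the tag.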